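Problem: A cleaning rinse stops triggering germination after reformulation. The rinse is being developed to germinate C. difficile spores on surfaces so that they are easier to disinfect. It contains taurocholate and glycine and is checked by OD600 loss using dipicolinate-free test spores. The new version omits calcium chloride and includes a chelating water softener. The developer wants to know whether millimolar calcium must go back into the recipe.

Optical density falls as spores germinate, and calcium seems to contribute in two ways. Millimolar amounts provide a co-germinant signal, while low-micromolar amounts appear necessary for the process to run at all. Dropping the salt and adding a softener can remove both, so this failure does not establish a need for bulk calcium.

1. Prepare the rinse with neither softener nor calcium chloride, using ingredients that have had no resin treatment. Compare it with a portion given millimolar CaCl2. If the unsupplemented version works, bulk calcium is optional and the softener is the likely culprit.
2. Check small drops against nongerminating spores, and confirm them by pro-SleC cleavage.
3. Separately, add 0–50 µM EGTA to the unsupplemented version, concentrating on 2–10 µM. Choose the least that largely prevents germination.
4. Run that amount alone, equimolar CaCl2 alone, their combination, and an untreated portion. Partial recovery suggests a trace requirement. If calcium itself stimulates, this dose cannot distinguish the roles.

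The cofactor explanation remains an inference, and chelators capture other metals. These concentrations come from one strain background in HEPES/NaCl, so establish them afresh for your formulation.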